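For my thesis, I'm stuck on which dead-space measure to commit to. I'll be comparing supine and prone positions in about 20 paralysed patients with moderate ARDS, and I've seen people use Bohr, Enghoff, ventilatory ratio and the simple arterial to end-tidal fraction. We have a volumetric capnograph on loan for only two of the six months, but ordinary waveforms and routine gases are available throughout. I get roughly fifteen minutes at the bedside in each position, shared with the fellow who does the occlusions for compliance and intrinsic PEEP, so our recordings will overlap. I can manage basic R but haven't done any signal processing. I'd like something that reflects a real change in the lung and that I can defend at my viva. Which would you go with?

I'd commit to the arterial to end-tidal fraction, (PaCO2 minus PetCO2)/PaCO2. It covers all six months without signal processing. At your viva, call it an index of gas exchange inefficiency, since shunt and cardiac output also affect it.

Record before the fellow's occlusions in both positions. Alveolar gas moves towards venous PCO2 during a hold, so a long inspiratory hold and prolonged exhalation can briefly push your fraction to zero or below, mimicking a benefit of proning. Reserve the first five minutes, averaging ten breaths during the arterial draw. Keep ventilator settings and time since turning consistent, ideally an hour or more.

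Add ventilatory ratio as a secondary outcome, though at fixed ventilation it simply tracks PaCO2. During the loan, measure Bohr and Enghoff as supporting evidence. Bohr best isolates true dead space, so make it primary only if you can recruit everyone in those two months.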